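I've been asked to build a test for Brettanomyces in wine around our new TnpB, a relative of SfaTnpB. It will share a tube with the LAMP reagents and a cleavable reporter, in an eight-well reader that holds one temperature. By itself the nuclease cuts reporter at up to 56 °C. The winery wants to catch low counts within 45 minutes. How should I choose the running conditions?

So I have one dial for two processes, and the second multiplies whatever the first hands it. In such a chain, extra input soon stops helping, while any harm to the multiplier comes straight out of the signal.

My instinct would be to give LAMP all the heat the nuclease can bear. That might produce plenty of DNA and no light, and we would pass barrels that are about to spoil. SfaTnpB is active alone at 55 °C but fails there alongside Bst 3.0 LAMP, perhaps from heat, perhaps from too much amplicon. It prefers 46–48 °C in an adjusted mix. I can't borrow that number for a relative, but it tells me where to look.

I'll allow for an optimum beneath both LAMP's normal range and our enzyme's limit. That means scanning the full mix from 56 down to 42 °C in two-degree steps, with 1,000 copies and paired blanks. Reporter signal over blank will decide, as useful amounts of amplicon may be invisible on a gel.

I'll also add primers, polymerase or both to nuclease reactions containing equal heat-inactivated amplicon, and reduce whatever inhibits. Then I'll rerun the cooler settings down to a few copies per microlitre, take the most consistently sensitive one with negative blanks, and check it against qPCR on wine extracts and other wine yeasts.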